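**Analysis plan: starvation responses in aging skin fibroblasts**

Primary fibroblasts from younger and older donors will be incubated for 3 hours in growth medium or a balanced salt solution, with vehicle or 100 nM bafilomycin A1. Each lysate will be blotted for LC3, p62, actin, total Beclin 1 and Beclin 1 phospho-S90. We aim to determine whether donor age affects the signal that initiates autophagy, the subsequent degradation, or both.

Bafilomycin at 100 nM for 3 hours can induce Beclin 1 S90 phosphorylation in fed cells, in addition to blocking lysosomal degradation. Treated fed cells are therefore not a negative control. Using them as the reference could understate the starvation response or make a difference in drug sensitivity look like a difference in nutrient sensing.

1. **Primary outcome.** We will calculate P = phospho-S90/total Beclin 1 for every lane. Each donor's starvation response will be P(starved, vehicle)/P(fed, vehicle). Conclusions about age and initiation will rest on this ratio.

2. **Drug effect.** We will separately report P(fed, bafilomycin)/P(fed, vehicle). Existing evidence is qualitative and confined to cancer lines, so the size in fibroblasts must be measured. We will not assume that drug and starvation effects add.

3. **Oxidative control.** N-acetylcysteine prevents the drug-induced phosphorylation, implicating reactive oxygen species, but this explanation has had little testing. Extra fed wells will receive 5 mM N-acetylcysteine for 1 hour before vehicle or bafilomycin. Loss of the induced band will support an oxidative cause. These wells will stay outside the main analysis because antioxidants may alter autophagy.

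4. **Flux.** Within each medium, we will subtract actin-normalized LC3-II with vehicle from that with bafilomycin. Since mimicking S90 phosphorylation raises basal autophagy, the drug could inflate fed flux, although that bias is unproven. We will cross-check against p62 loss in vehicle lanes.

5. **Exposure.** If the drug effect approaches the starvation effect, we will test shorter treatments and select one that still accumulates LC3-II with little phosphorylation. Any substitute lysosomal inhibitor will need its own check.

6. **Band identity.** A band in treated fed cells will not by itself be taken as evidence of exhausted medium or a nonspecific antibody. Doubtful bands will be checked with the nonphosphorylatable S90A mutant.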